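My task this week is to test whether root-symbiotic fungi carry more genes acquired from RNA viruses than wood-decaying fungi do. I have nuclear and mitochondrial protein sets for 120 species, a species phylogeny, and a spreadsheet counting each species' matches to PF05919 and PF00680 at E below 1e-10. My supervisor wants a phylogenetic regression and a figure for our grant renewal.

The regression depends on what that spreadsheet counts. Both profiles have been trained partly on reverse transcriptase (RT) relatives, and fungal mitochondria often encode these in group II introns. An apparent lifestyle effect could simply reflect intron content. A stringent threshold is no safeguard when the model has learned the unwanted family.

So I need to redo the counts first. For each profile, I will infer a phylogeny of its source sequences and label the RNA-dependent RNA polymerase (RdRp) and RT branches using proteins of known function. If our release contains both, each gets its own hmmbuild run. I will then calculate RdRp bits minus RT bits for every hit and retain the positive ones, using withheld examples of both families to decide which margins are too narrow.

Survivors must show no strong RT evidence in BLAST or PalmScan, and need two further kinds of RdRp support plus fungal flanking DNA. Permissive searches can overcount about tenfold, but the excess among strong hits is unknown, so I will tally our losses before fitting the model.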